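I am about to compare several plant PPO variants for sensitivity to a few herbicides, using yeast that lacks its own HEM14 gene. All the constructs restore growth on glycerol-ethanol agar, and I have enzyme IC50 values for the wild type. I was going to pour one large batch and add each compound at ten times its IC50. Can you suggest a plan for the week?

Spend it finding a pH and dose for each herbicide that nearly stop wild type. Tenfold will probably let everything grow, since yeast can require several hundred times the IC50, and acidity strengthens some compounds while weakening others. Begin near 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone. These values are provisional, so try twofold steps at both pH values. Then compare variants against controls matched for pH and solvent. Wherever wild type keeps growing, as it may with fomesafen, growth cannot establish resistance, and you need enzyme or plant assays.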